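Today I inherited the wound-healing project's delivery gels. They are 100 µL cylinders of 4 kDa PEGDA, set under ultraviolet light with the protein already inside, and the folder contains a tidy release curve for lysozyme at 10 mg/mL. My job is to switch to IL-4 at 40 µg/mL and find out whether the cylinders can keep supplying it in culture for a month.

I must cure the cylinders before they ever meet IL-4. Radical polymerisation can cut a dilute cytokine's detectable release to a percent or two at most. The likely reason is that radicals damage or anchor a small quantity of protein, which nobody would miss from 10 mg/mL of lysozyme. That curve offers me no reassurance.

My precursor will be 10% PEGDA, 0.5% Irgacure 2959 and 5% 3-sulfopropyl acrylate potassium salt in PBS. The last ingredient supplies fixed negative charges, without which soaked-in IL-4 would largely leave within days. I will cure for ten minutes at 365 nm with oxygen excluded, wash each cylinder in 5 mL PBS at 37 °C for five days, sterilise, and rinse three times. Each then spends 24 hours at 37 °C in 500 µL of 2 µg/mL IL-4.

Uptake is the 1 µg offered minus whatever remains in the soak and later rinses, corrected with a gel-free tube. I will collect complete 2 mL medium changes and divide the summed released mass by uptake. Output will taper, so I will test week-four samples on cells beside equally concentrated fresh IL-4.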